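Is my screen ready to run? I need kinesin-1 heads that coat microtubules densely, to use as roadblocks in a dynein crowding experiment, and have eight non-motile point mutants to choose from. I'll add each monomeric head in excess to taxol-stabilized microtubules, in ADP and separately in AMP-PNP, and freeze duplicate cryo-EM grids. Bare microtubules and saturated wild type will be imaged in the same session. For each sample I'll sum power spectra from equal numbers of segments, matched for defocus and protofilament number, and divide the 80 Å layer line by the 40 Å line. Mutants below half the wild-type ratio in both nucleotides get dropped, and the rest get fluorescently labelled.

A head added to these microtubules can stay in solution, dock in a fixed orientation on each tubulin dimer, or cling to the lattice while remaining free to wobble. That last fate matters for non-motile mutants, since a mutation can disrupt the transition to tight docking while leaving attachment intact.

Freezing preserves both bound populations, but the power spectrum treats them differently. Docked heads add density every 80 Å and strengthen that layer line. Heads held through a flexible loop or the tubulin tails are frozen in many positions, and much of their signal spreads into the background. A densely coated microtubule could therefore score close to a bare one. Whether such a coat would obstruct dynein is open, but it would meet the stated requirement of dense coverage.

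The imaging comparisons look sound to me. Equal segment numbers and matched defocus and protofilament number remove the obvious differences between sums, duplicate grids guard against a bad freeze, and the 40 Å line gives a reasonable internal scale. Monomers also avoid the ambiguity of a tethered second head. However, bare lattice and saturated wild type calibrate only absence and ordered binding. Using two nucleotides rescues a mutant that docks in either, but one with defective docking could remain disordered in both. Adding excess protein would not order it.

So a high ratio is good evidence of a dense coat, while a low ratio leaves me unsure where the heads went. Only the rejections need another measurement, and it should count bound protein regardless of orientation. For at most eight mutants, pelleting and gels would take about a day.

Run the screen and label those that pass, but co-sediment any would-be reject with microtubules before dropping it. Use the buffer, nucleotide and head concentration intended for the dynein experiment, with wild type in AMP-PNP as the saturation reference and a microtubule-free tube to subtract aggregates. If its head-to-tubulin ratio reaches at least half the reference, label it too. Otherwise, drop it.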